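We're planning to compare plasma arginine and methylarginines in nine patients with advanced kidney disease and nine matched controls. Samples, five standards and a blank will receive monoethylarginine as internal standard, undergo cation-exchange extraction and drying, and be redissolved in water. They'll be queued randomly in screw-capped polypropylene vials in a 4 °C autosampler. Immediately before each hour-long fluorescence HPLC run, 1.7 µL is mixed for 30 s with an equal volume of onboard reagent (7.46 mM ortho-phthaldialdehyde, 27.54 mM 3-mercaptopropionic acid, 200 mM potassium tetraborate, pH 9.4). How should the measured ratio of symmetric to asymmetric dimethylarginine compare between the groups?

Eighteen samples, five standards and a blank at an hour each means that the last vial waits about a day, which draws attention because ortho-phthaldialdehyde derivatives are unstable. Here, though, each derivative is made just before injection, so all reach the column at the same age. What waits is the free amino acids, which are stable for a day in capped vials at 4 °C, and the reagent. Some thiol may oxidise, but the reagent is at millimolar levels, in ample excess, and a modest loss will barely affect the yield. Any remaining drift would affect the two dimethylarginine isomers almost equally and cancel in their ratio, while the random order keeps it from tracking patient status. The wait will not change your comparison.

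The result will be set by how the two compounds are cleared. Symmetric dimethylarginine (SDMA) is removed mainly by renal excretion, so it accumulates steeply as filtration falls. Asymmetric dimethylarginine (ADMA) is mostly broken down by dimethylarginine dimethylaminohydrolase, which does not act on SDMA, so it rises much less.

As rough figures, controls should have about 0.4–0.6 µM of each, while patients might have 1.5–3 µM SDMA and 0.6–1 µM ADMA. Expect a clearly higher SDMA/ADMA ratio in the patients, roughly 2–4 against about 1 in controls, depending on residual kidney function and dialysis. A difference that large should be evident with nine per group.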